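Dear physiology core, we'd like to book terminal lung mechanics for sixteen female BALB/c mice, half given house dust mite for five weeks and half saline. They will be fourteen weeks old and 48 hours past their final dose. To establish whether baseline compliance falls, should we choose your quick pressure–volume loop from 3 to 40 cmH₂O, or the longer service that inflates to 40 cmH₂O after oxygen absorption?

The two services share a ceiling, which makes them look interchangeable, but they begin in different places. When a test starts at a fixed load, specimens may already be filled or stretched to different extents. Part of the difference you want can then disappear into the zero.

Our quick loop takes as its zero whatever air a lung holds at 3 cmH₂O, whereas the longer one starts every lung empty. That is probably why the quick loop makes inflamed lungs look so much like controls. With eight per group, you would probably leave with a false negative.

Please book the longer service. After mite exposure, the partial loop shows a deficit of about 6%, little better than oscillometry's 3%, and needs 35–60 mice per group. The degassed, full-range loop shows about 35% and needs three or four.

We'll ventilate each deeply anesthetized mouse with pure oxygen for about five minutes, close the airway for another five, ramp slowly to 40 cmH₂O, and withdraw to −10. Compliance will come from the deflation slope at 3–7 cmH₂O. We can record the quick loop beforehand, but a null there won't show that compliance is normal, so name the full-range value as your primary outcome.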